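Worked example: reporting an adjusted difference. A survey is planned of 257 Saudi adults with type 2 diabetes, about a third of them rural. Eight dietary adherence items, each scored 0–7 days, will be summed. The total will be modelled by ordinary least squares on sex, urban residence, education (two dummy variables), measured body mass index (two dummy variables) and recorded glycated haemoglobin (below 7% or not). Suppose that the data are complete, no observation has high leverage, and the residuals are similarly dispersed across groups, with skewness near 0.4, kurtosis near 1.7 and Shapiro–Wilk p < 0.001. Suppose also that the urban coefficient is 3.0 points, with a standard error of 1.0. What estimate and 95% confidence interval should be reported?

Let's first count what we have fitted. Sex, residence, two education terms, two body mass index terms and glycated haemoglobin give seven slopes. With the intercept, that leaves 257 minus 8, or 249, residual degrees of freedom, and a critical t value of about 1.97.

The feature that might give us pause is the Shapiro–Wilk result. It tells us that the residuals are not normal, which is unsurprising for a score bounded between 0 and 56. Our interval, however, needs only the sampling distribution of the coefficient to be close to normal. That coefficient is essentially an adjusted difference between about 171 urban and 86 rural people, with nobody exerting high leverage. Averaging over those numbers shrinks a residual skewness of 0.4 to roughly 0.02 in the estimate. A kurtosis of 1.7 means light tails on the ordinary scale, and even if it denotes excess kurtosis, it is too modest to matter here. We would need extreme outliers or a very small group to move coverage appreciably from 95%.

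We might also ask whether the unequal group sizes distort the standard error. They would if the groups had substantially different variances, but the residuals are similarly dispersed. Robust standard errors or a bootstrap should therefore give practically the same interval, and we have no reason to transform the score.

So we take 3.0 plus or minus 1.97 times 1.0, which runs from 1.03 to 4.97. We report that urban residents scored on average 3.0 points higher than rural residents (95% confidence interval 1.0 to 5.0, p approximately 0.003), adjusted for sex, education, body mass index and glycated haemoglobin category.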